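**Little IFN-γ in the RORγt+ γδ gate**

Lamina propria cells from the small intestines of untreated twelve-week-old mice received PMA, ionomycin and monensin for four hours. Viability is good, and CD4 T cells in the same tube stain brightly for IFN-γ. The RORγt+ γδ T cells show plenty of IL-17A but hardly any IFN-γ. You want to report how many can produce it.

**Likely cause:** The cells were not primed with IL-23. Their IL-17A confirms activation, but activation alone leaves their IFN-γ capacity hidden. Adding IL-12 is only a partial fix, since it elicits fewer IL-17A+IFN-γ+ cells, lowering the total and skewing it toward single producers.

**Remedy:** Repeat with fresh cells in complete medium at 37°C.

1. Prime for 3 hours with 40 ng/mL mouse IL-23, leaving out monensin.
2. Add 50 ng/mL PMA, 750 ng/mL ionomycin and 1 µL/mL GolgiStop (monensin), and continue for 3.5 hours.
3. Wash with cold PBS and stain as before.
4. Calculate 100 × (double producers + IFN-γ single producers) / live RORγt+ γδ T cells, less the monensin-only percentage. State both subsets and the stimulus.

**If it persists:** Verify IL-23 activity and Tbet expression before calling the cells nonproducers. The response requires Tbet, so Tbet-deficient cells provide a negative control.

**Caution:** These conditions work but are not proven optima. Data on the gain over IL-12 are sparse, so gauge it in a matched well primed with 20 ng/mL IL-12.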